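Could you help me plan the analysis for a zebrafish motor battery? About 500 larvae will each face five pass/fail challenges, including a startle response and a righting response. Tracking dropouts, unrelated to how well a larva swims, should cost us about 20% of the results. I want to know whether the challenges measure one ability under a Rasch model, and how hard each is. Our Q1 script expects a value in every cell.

The detail that matters is your script's demand for a full table. It invites filling each dropout with the likelier outcome for that larva and challenge. With a fifth missing, doing so makes Q1 reject a correct model more often than not, although your dropouts are random.

First fit the tracked results alone by marginal maximum likelihood, and estimate each challenge's difficulty δ and each larva's ability θ.

For larvae with at least three results, fill each gap by a random draw, with pass probability 1/(1 + exp(δ − θ)). A probability of 0.7 should yield a pass seven times in ten, whereas rounding would always yield one. Drawing brings false rejection close to 5%. Keep the remaining larvae's observed results, which means adapting the script to accept a few gaps.

Also run Q1 on fully tracked larvae, treating a pass in that small group as weak support. Replace a challenge only if misfit persists with draws or complete records. Since draws compress the spread of difficulties, publish those from your first fit.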